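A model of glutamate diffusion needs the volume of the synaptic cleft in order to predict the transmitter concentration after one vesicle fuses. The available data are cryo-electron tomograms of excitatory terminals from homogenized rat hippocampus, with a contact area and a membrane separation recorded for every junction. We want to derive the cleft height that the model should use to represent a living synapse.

Such junctions arise when homogenization tears spines, leaving either sealed postsynaptic compartments or open patches. Sealed junctions stay near intact width, about 32 nm versus 31. Open ones can reach roughly 40 nm despite normal-looking postsynaptic densities. With open fraction f, therefore:

Pooled width ≈ 32(1 − f) + 40f = 32 + 8f nm.

Concentration varies inversely with height, so a 30% overestimate lowers it by nearly a quarter. Trace each postsynaptic membrane, average the classes separately, and take the sealed mean. Evidence for widening is limited, so check that mean against intact synapses first.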